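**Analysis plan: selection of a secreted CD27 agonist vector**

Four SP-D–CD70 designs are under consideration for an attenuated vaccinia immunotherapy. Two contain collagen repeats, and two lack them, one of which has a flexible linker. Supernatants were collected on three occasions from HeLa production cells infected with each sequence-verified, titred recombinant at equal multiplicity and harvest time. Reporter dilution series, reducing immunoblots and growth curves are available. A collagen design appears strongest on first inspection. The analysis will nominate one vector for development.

The designs will be ranked directly on the existing measurements. A collagen design's lead is doubtful when it comes from plasmids transfected into infected cells, because expression may fall after genomic insertion and leave a collagen-free fusion ahead. These samples already come from the recombinants, so any such loss is included in the data.

1. We will subtract assay background and fit each dilution curve.
2. Activity will be the dilution factor at one common signal within the unsaturated range.
3. Log activities will be compared with collection occasion as a block, and ratios between designs will be reported with confidence intervals.
4. Shared-epitope immunoblots will help explain differences. Faint bands will suggest low yield, and ordinary bands with weak activity will suggest impaired function or assembly.
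5. Growth curves will be checked for agreement with the empty vector.

We will nominate the normally replicating vector with the greatest reproducible activity per volume, whether or not it contains collagen. A clear lead will require no further constructs.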